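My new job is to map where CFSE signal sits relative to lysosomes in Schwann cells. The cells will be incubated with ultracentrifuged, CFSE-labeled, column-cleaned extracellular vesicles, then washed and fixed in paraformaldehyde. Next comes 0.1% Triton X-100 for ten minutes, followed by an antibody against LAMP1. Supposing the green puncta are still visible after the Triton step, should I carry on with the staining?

Puncta after Triton would matter if I were offering a detergent-treated vesicle sample as a blank. Ultracentrifuged 231-Br vesicles briefly treated before CFSE labeling and size exclusion go on producing puncta on cells, so I would want evidence that the labeled particles were gone before trusting such a control.

My Triton goes onto cells that are already fixed, and its job is to let antibodies in. It was never meant to remove the signal. CFSE attaches covalently to proteins, and fixation crosslinks proteins in place, so retained puncta are what I should expect. They give me no reason to use more detergent, which could damage the structures I want to see.

I'll wash out the Triton, block, apply the LAMP1 antibody and follow with a far-red secondary. I'll keep the usual dye-only, single-color and no-primary coverslips, acquire the channels sequentially at fixed settings, and score the fraction of CFSE puncta within LAMP1-positive compartments. That answers the question about where the label sits, so I'll continue the staining as written.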